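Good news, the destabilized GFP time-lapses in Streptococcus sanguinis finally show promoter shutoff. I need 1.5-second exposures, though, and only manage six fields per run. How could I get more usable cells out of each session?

I'd first put more cells in each field, then find out what limits you to six. Six 1.5-second exposures take only nine seconds, so unless your interval is very short, most of each cycle is going on autofocus, stage travel, filter changes or z-stacks.

Spot about 1 µl each of three dilutions, roughly OD 0.05, 0.1 and 0.3, on the same pad and choose fields with many well-separated short chains that won't collide before shutoff. Vortexing or brief, gentle sonication beforehand helps break up chains, provided growth is unaffected. Use the full camera sensor, and if you're at 100×, try a 60× or 63× oil objective with similar numerical aperture. It covers about two and a half times the area and puts more light on each pixel.

Next, time one complete cycle. Take a single fluorescence plane, keep positions close together, and use hardware focus if available, or a narrow phase-contrast autofocus every few cycles. Fluorescence every 10 minutes is usually enough for a reporter that decays over tens of minutes, with phase every 3 to 5 minutes for tracking. That should leave room for 20 or more fields. Let the pad settle at temperature for 20 to 30 minutes and seal it, since drift and drying can cost you whole positions.

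If exposure really is the limit, try 2×2 binning for fluorescence only, which helps most on a CCD, and check that the filters suit your GFP. A medium low in riboflavin and without yeast extract cuts background, as long as the cells still grow well. Before turning up the lamp, compare growth in repeatedly imaged fields with one imaged only at the start and end.

Should you mainly need the fraction of cells that are off at each time, snapshots from a parallel culture will give you thousands, leaving the movies for individual histories. I'd keep the working reporter if you need fine timing, because a slower tag would blur the shutoff. If dimness still limits you, your tag is ssrA-ASV and you only need to resolve hours, try the LDD ending. In S. pyogenes it gives much brighter cells that still fade over a few hours. That may not carry over to S. sanguinis, so check brightness and decay after blocking translation before switching.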